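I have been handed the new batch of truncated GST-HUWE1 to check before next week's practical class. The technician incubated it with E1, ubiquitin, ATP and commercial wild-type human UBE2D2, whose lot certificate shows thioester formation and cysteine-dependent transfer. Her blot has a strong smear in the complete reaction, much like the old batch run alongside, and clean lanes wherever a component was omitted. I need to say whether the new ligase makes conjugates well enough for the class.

Truncated HUWE1 with only omission controls catches my eye. That combination would matter if I were using the smear to prove that an unknown E2 carries ubiquitin, because an unchargeable variant can give the same pattern. But this is UBE2D2, with its chemistry already established, and my question concerns the ligase batch. The existing lanes answer that: conjugates form, they require the ligase and the other ingredients, and the yield resembles the old stock's. I have no reason to make an E2 mutant. I will approve the batch and aliquot it.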